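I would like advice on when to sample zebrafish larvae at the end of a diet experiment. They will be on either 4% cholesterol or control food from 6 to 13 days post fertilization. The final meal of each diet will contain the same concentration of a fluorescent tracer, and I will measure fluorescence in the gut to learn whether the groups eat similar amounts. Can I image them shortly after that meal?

Yes, that is the right time. A delay matters when you are counting dark livers under transmitted light. On this diet, a 48-hour fast gives dark livers in nearly all larvae, whereas scoring a day sooner leaves about a quarter to a third clear. Your signal comes from food in the gut, and waiting would let it pass out of the animal.

Keep larval density and time since the previous meal the same for both diets, with several dishes of each. Offer equal weights of labelled food for the same short period, staggering the dishes so that none waits longer for the microscope. Rinse away uneaten food, anesthetize the larvae, and image promptly with identical settings that do not saturate the camera.

Include some larvae given each diet without tracer, and subtract their average gut signal from the corresponding labelled group to remove background fluorescence. Then compare total gut fluorescence between diets, treating each dish as a replicate. Go ahead and sample straight after the final meal on day 13.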